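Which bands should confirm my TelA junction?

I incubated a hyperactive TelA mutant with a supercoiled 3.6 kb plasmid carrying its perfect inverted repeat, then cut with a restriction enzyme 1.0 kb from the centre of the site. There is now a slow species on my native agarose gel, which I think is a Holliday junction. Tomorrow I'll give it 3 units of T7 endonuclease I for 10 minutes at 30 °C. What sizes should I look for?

Look mainly for 2.6 and 1.0 kb, the distances from the site's centre to the two DNA ends. These arms are released in equal numbers, so the 1.0 kb band will stain more weakly.

The familiar model, in which two opposing strands are cut, predicts pieces with two arms each: 3.6 kb, plus 5.2 and 2.0 kb where like arms were joined. Treat those as secondary. Junctions that hyperactive TelA makes at a perfect inverted repeat mostly come apart into individual arms, as if cut on all four strands, even under your mild conditions. If you searched only for the larger sizes, you could dismiss a real junction.

Purify the slow species first, because leftover substrate would hide the 3.6 kb product. Incubate some without nuclease, since normal telomere resolution also yields 2.6 and 1.0 kb. Digest unreacted linear plasmid as well, to see whether the site itself gets cut. With both controls clean, conversion into arms supports your assignment.

This expectation rests on qualitative gels from one system, and overdigestion remains possible. A time course with less enzyme would help you check.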